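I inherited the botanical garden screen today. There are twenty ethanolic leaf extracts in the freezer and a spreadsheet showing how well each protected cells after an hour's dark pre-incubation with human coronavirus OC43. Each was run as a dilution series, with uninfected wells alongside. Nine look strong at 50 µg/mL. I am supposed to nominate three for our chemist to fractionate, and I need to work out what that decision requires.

I should nominate the extracts that protect better than their pheophorbide A content predicts. This chlorophyll breakdown product can act on enveloped viruses at tens of ng/mL, even with dark incubation. At our dose, a mere 0.1% gives 50 ng/mL, so the top entry in the spreadsheet could owe everything to a minor peak. Rejecting all extracts that contain it would probably cost me most of the good ones too.

First, I need its mass fraction in all twenty, from HPLC at 650 nm against an authentic standard.

Next, I need our own curve. Other labs have had mixed results, so I must check that the pigment works with our virus, cells and lighting. I will run the pure compound three independent times, at up to twenty concentrations clustered around the steep region. I will fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection, EC50 is the midpoint and h is the slope. If it is inactive at our extracts' levels, correcting adds little.

Then, for every dose, I calculate c = dose × mass fraction and excess = measured protection − P(c). I want the lowest strongly protective, non-toxic dose within a dose-dependent response. A prediction near 100% leaves no room to see anything else, so those samples need diluting. The uninfected wells will help me spot toxicity behind negative excess, or stimulated metabolism behind protection above 100%.

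I will keep extracts with over 80% protection and an excess that is significant given both measurement and prediction error. Ten percentage points is my starting noise estimate until I check the controls. Where pigment is negligible, the benchmark is zero plus noise. I will rank by excess and break ties by lower effective dose.

Finally, we will partition the leaders between ethyl acetate and water, then fractionate, repeating the comparison each time because the pigment concentrates unevenly. LC-MS features enriched in fractions with excess over inactive neighbors will give us candidates to test pure. I cannot promise a new antiviral, since tannins, other chlorophyll derivatives or synergy could be responsible.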